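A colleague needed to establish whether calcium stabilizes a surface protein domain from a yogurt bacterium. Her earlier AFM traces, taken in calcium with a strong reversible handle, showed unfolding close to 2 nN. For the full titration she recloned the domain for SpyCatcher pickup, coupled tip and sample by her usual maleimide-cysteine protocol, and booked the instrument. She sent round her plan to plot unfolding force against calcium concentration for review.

Keep the reversible handle for this titration. Its repeated pulls probably toughen maleimide anchors by triggering ring-opening hydrolysis. Covalent pickup loads each tether just once, while the rings are still closed, so detachment may come before unfolding. Losing the highest unfolding events would flatten the calcium curve and could hide real stabilization.

If SpyCatcher is essential, try pre-hydrolyzing or replacing the maleimide linkages at both ends. These remedies are unproven and the drop has no established size, so first confirm that the domain remains functional and that tethers routinely survive its unfolding at the highest calcium concentration.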